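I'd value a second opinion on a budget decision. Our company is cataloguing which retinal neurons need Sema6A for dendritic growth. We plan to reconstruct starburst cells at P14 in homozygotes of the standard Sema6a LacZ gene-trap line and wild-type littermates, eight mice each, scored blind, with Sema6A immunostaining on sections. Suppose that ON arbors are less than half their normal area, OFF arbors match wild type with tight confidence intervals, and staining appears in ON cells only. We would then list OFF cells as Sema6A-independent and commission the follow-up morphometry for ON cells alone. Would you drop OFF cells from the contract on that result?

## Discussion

With eight mice per group, blind scoring and tight intervals, I would believe that OFF arbors are normal in this line at P14. The large ON defect also shows that your reconstructions can detect a change. But the catalogue entry would claim that OFF cells grow normally without Sema6A, which requires the homozygotes to lack its function.

Does the staining settle it independently? Not really, because Sema6A is a transmembrane ligand that acts on neighbouring cells, and both starburst populations express its receptor PlexinA2. OFF cells could respond to protein supplied by other retinal neurons, or by ON cells early on, before their processes separate. Having none of their own doesn't make them independent.

That leaves the allele carrying the argument. A gene trap intercepts splicing while leaving the coding exons in the genome, so some normal transcript can survive. This one also produces a fusion between the reporter and much of the Sema6A extracellular region, including the sema domain. It is usually treated as a null, but I wouldn't assume that it is inert for every function. A severe ON phenotype doesn't resolve this, since ON cells might need a lot of Sema6A, or its intracellular signalling, while OFF cells manage on a little residual ligand. Weak or absent staining in mutant sections wouldn't exclude that amount.

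I can't say that OFF cells will prove dependent, but I think residual activity is a real risk, and your proposed result would look the same either way. I would not drop them yet. List them as unaffected in the gene-trap line at P14, and keep a small OFF comparison in the contract using a verified Sema6a deletion null and its littermates. If their arbors are normal there too, release the rest of that budget.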